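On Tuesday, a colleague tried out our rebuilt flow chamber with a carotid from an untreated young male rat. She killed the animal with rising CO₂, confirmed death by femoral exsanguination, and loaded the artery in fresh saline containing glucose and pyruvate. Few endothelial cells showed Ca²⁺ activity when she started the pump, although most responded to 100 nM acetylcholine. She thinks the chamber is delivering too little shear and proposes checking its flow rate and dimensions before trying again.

Her plan is sound. A missing flow response alongside a normal acetylcholine response can arise when rats are killed with certain pentobarbital formulations, notably Pentoject, whose effect persists after washing. This rat was killed with CO₂ and received no barbiturate, so that explanation does not apply. She can keep her collection procedure and troubleshoot the chamber as usual.

The acetylcholine response argues against serious damage or failed loading, which leaves delivery of the stimulus as the sensible first suspect. She should look for leaks and bubbles, collect the outflow for a timed minute, and measure the fluid gap above the mounted endothelium. Shear in dyn/cm² is then 6ηQ/(wh²), taking viscosity η in poise, measured flow Q in cm³/s, and width w and gap h in cm. The gap deserves particular attention after a rebuild, because doubling it cuts shear to a quarter.

She should adjust the chamber or pump to give 2–2.5 dyn/cm², wash out any agonist, allow 20 minutes, and repeat the flow test.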